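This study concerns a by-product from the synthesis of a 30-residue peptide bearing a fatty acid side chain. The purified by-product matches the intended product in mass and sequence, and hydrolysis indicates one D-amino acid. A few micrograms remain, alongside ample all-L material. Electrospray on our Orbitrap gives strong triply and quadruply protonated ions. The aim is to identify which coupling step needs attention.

Higher-energy collisional dissociation will use the 4+ precursor, starting at 20% normalised energy. Despite its less mobile protons, 3+ can fragment well yet conceal the site. Support is limited to one similar peptide, so a synthetic epimer will confirm any assignment. In twenty spectra per material, intensities will be divided by summed matched b and y intensity. The largest t-test-significant increase over all-L among doubly charged y(n) ions will define a three-residue window covering positions 29 − n and 30 − n. A flat profile will leave epimerisation open, especially near the termini.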